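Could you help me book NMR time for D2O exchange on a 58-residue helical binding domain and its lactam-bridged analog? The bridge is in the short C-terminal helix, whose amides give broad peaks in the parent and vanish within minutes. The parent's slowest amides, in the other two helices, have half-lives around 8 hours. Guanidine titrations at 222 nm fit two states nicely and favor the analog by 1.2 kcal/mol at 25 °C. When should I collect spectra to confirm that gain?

Most people would stretch the analog's schedule eightfold, following exp(ΔΔG/RT). Treat that as a likely ceiling. Your bridge steadies a labile helix, which contributes ellipticity but may barely affect core opening, so plan for nearly unchanged core rates.

Sample both proteins identically, densely from 2 to 24 hours, aiming for 5% rate precision. Take immediate one-dimensional spectra to catch larger effects near the bridge. Evidence for this pattern is limited, so add points at three and seven days. Assuming EX2 exchange, calculate the global gain as RT ln(k_parent/k_analog), using only the slowest amides.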